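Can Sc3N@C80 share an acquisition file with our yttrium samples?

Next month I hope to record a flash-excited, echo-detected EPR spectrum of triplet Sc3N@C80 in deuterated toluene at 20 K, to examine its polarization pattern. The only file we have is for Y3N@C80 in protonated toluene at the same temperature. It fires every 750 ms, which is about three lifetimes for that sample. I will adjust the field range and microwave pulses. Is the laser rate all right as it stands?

Yes, that rate is fine for the scandium compound.

A move to deuterated solvent calls for a fresh lifetime measurement when the flashes are less than about ten lifetimes apart, judged in the protonated solvent at the same temperature. You would be in that position with Y3N@C80. Its triplet seems to survive about a third longer in deuterated toluene, so this file could leave roughly a tenth of the population excited when the laser fires again.

Replacing all the yttrium with scandium, though, shortens the low-temperature lifetime more than tenfold. Your numbers put the yttrium lifetime near 250 ms, which puts the scandium lifetime below about 25 ms. The same 750 ms gap therefore spans more than thirty lifetimes. Even if the new solvent doubled the lifetime, you would have more than fifteen, and less than one triplet in a million would reach the next flash. Each shot will show the polarization of a fresh population.

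Adjust the field range and pulses as you intended, leave the laser interval at 750 ms, and record the spectrum.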